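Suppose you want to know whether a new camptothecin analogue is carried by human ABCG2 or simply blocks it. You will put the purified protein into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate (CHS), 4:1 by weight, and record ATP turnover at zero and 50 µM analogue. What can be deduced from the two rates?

Let drug-free transporters turn over at rate b, and drug-bound ones at rate d. In a simple model with bound fraction f,

v = (1 − f)b + fd, so v/b = 1 + f(d/b − 1).

The rate falls whenever d is below b, even if the bound transporter is pumping. Indeed, the substrate topotecan at 50 µM lowers turnover in these discs, where b is high, and raises it in liposomes.

The equation does not identify the cause, which remains unsettled. Topotecan might slow the transporter's closure, or it might displace CHS that was stimulating more strongly. Either possibility calls for the same procedure.

If your ratio is below one, remeasure at 50 µM in liposomes of 4:1 brain polar lipid to cholesterol by weight. Since b depends on the system, divide by the liposomes' own drug-free rate. Since v counts only ATP, also measure the analogue's uptake with and without ATP, using estrone-3-sulfate as a positive control. Absent uptake alone cannot exclude transport. If uptake is ATP-dependent, classify the analogue as a substrate.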